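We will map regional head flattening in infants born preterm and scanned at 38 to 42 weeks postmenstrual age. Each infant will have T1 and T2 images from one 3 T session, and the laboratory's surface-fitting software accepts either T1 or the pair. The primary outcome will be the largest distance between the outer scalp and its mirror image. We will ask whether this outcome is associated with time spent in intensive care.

Because the outcome is a maximum, one misplaced patch of scalp could determine an infant's score. We will therefore not default to fitting both contrasts, which can enlarge local errors against T1 tracings with little change in mean error. Fitting T1 alone can leave the worst error nearly as large, whereas automatic thresholding can cut it to about a third with similar average accuracy.

Scans with cropped scalp, or distortion from motion or haematoma, will be excluded. Each remaining T1 will be split at the intensity maximising w0 × w1 × (m0 − m1)², where the w terms are the proportions of voxels in the two groups and the m terms are their mean intensities. We will fill the boundary in three planes and take its exterior.

The advantage is established only for FSL Betsurf as the comparator, on one neonatal protocol. We will therefore overlay a T1-only fit and inspect disagreements, looking particularly for shading or bright padding against the head. Asymmetry will be calculated from the thresholded surfaces that pass this inspection.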